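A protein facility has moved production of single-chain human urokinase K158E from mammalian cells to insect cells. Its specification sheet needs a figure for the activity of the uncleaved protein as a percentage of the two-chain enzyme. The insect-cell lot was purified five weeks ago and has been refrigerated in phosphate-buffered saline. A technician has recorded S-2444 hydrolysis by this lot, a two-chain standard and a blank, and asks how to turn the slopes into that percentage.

Five weeks without inhibitor changes what those slopes mean. K158E resists plasmin, but urokinase itself apparently cuts after Glu158, creating active enzyme even at 4 °C.

Let a be the fraction cleaved and r the zymogen's relative activity. For total enzyme E and substrate S, both populations contribute to the blank-corrected rate:

v = [a + (1 − a)r] × kcat × E × S/(KM + S).

Dividing by the fully active rate, calculated from the standard's constants, leaves f = a + (1 − a)r. If r is a few tenths of a percent at most, a percent or two of cleavage dominates. Measuring r therefore requires keeping a near zero.

Purify a new lot and store it directly after dialysis in phosphate-buffered saline, pH 7.4, with 10 mM benzamidine. Because this inhibitor also lowers v, remove it by size exclusion just before each session, and assay at once.

Evidence for mutant activation is limited, and month-long protection is unproven. Follow f from purification onward, replacing the lot if it rises beyond replicate error.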